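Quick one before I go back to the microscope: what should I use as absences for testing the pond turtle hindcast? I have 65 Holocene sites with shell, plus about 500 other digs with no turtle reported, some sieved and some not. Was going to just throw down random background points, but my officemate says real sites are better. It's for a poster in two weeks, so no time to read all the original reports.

Your officemate is right. Use the other digs, preferably just the sieved ones. They share your turtle sites' biases in where people dig and bone survives, whereas random points partly test where archaeologists work. Unsieved digs can easily miss shell fragments.

You can do this from the spreadsheet:

- Keep sieved digs from the same broad region and periods as your turtle sites. Where sieving isn't recorded, fish, amphibians or small mammals in the species list are a good sign that shell would have been noticed.

- Drop reports that list only mammals, since reptiles may never have been examined.

- Keep one record per grid cell and time slice, letting a presence override an absence.

- Report AUC with a bootstrap interval for that set, then rerun with all 500 digs to see whether the conclusion holds. The cleaner set could score lower if the dropped digs were mostly easy absences in unsuitable areas. If it does, compare suitability at kept and dropped digs, and show both scores.

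Around 50 to 100 good absences is plenty for a poster. If you have far fewer, or can't tell which were sieved, use all the digs and call them target-group background, which still beats random points.

Map the filtered set before scoring, in case the sieved digs all come from one country, and label them "turtle not recorded" on the poster, since even sieving can't prove absence.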